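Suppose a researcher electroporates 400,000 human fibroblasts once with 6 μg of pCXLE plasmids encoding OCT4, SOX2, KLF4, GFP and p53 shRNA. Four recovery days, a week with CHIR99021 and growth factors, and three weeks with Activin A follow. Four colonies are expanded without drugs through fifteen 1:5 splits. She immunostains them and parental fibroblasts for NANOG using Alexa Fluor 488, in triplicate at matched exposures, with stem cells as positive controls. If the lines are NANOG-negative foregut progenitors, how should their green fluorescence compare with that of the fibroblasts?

The lines should show about the same low background green fluorescence as the fibroblasts, with bright nuclear staining confined to the stem cell controls.

Neither fibroblasts nor NANOG-negative progenitors offer the antibody a specific target. GFP shares the Alexa Fluor 488 channel, so leftover plasmid could add signal, but only if the GFP gene were still present and expressed. pCXLE plasmids are episomes that replicate and segregate imperfectly, and they are progressively lost or silenced without selection. Fifteen 1:5 splits represent about 35 population doublings, on top of more than a month of growth after a single electroporation. GFP gives cells no growth advantage, so little or no expression should remain. Integration can occur in an occasional clone, but it is unlikely to affect four separate colonies alike, and would appear as an outlying line with green cytoplasm as well as nuclei.

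At matched exposures, small differences in autofluorescence between the cell types may be visible, but neither should have nuclear signal above background.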